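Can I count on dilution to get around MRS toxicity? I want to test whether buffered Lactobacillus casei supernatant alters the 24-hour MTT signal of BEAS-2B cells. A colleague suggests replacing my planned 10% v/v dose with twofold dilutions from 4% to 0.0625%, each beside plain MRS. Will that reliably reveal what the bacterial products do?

At 10%, broth damage will confound your result, since about 3% MRS already halves this line's signal. Going lower is a sensible bet rather than an established fix, as your strain's activity could disappear along with the toxicity. First titrate uninoculated, pH-matched MRS twofold from 40% to below 0.1%, with untreated wells and cell-free blanks. Mark the highest dose keeping roughly 90% of the signal, and expect the top of your colleague's range to exceed it. Then run the paired series, normalising to broth only at or below that mark.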